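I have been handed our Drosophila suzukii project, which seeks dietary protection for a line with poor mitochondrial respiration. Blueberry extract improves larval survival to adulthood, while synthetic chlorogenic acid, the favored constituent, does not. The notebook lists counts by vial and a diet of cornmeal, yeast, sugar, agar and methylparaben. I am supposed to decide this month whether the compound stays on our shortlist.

What else are these larvae coping with? Methylparaben is nipagin, which can injure mitochondria, and theirs are already weak. A slightly toxic synthetic preparation on top of that might lose as many larvae as it saves. The extract could escape this, so its success on the same diet doesn't justify dropping the compound.

I need two batches of food that differ only in methylparaben. Each gets split into plain, compound and extract portions, dosed and mixed as before. Both the sick line and a healthy line go on everything, with at least five fresh vials of 25 newly hatched larvae apiece. I'll log mold and watch for small losses among the healthy flies.

Then I'll calculate the compound's gain over plain food within each batch and subtract the preserved gain from the unpreserved gain, using variation among vials for the interval. If all diets improve equally, the preservative is harmful but doesn't explain the failure. If the compound still does nothing, purity, dose, uptake and combinations come next.

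This effect is known from just one fly mutant, so I won't assume it applies here.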